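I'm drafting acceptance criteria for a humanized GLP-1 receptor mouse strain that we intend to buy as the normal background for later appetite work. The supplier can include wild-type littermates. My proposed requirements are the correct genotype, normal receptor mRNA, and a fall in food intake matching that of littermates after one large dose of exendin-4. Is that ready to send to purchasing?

Rewrite the feeding requirement first. Strong stimulation can conceal reduced sensitivity in a humanized line, which is reason to check this one, and normal mRNA cannot settle the matter.

Specify the mouse's own agonist, GLP-1. Have the supplier find a low dose that clearly but partly suppresses feeding in littermates, then compare both genotypes on vehicle, that dose and five times as much, testing the genotype-by-dose interaction. Count a deficit seen only at the lower dose as reduced sensitivity, and make matching submaximal responses your condition of acceptance.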